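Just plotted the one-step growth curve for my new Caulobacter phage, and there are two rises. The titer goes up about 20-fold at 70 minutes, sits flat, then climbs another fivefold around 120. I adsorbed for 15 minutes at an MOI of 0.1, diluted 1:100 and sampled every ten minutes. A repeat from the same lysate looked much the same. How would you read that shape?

My best bet is a burst of about 20 followed by a second round of infection. At an MOI of 0.1, at least 90% of the cells are uninfected, and a 1:100 dilution can leave enough for the progeny to find. The 50-minute gap is a little short for a full cycle, though, so there are two other candidates.

- The infection may be asynchronous. Many Caulobacter phages attach through swarmer pili or flagella, so leftover phage can infect new swarmers later. Washing after a short adsorption should remove that wave.
- The lysate may contain two phages with different latent periods, which your repeat would also have shown. Look for different plaque types, and purify through three rounds of single plaques. That usually separates them, but two phages can occasionally stay together through picking and look alike under the microscope.

Next time, adsorb for five minutes, spin and wash, then run 1:100 and 1:10,000 dilutions side by side in warm PYE. Sample out to 180 minutes, counting from phage addition. If the second rise disappears only in the more dilute flask, it was reinfection. If it vanishes in both, leftover phage was probably responsible. If it survives in both, try freshly purified stock, then synchronized swarmers. Before ruling out a mixture, sequence the stock and assemble it de novo. If two genomes appear, use qPCR specific to each to see whether they account for different rises.

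Titer a filtered sample just after washing, too. Subtract that free phage from the starting count to get infected centers before calculating the burst, since unadsorbed phage could be making your 20 an underestimate.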